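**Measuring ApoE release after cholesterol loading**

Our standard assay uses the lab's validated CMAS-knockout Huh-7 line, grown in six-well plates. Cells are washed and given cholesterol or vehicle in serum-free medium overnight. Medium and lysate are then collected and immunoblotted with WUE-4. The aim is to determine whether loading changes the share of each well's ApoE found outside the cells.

1. Quantify these blots directly. WUE-4 under-reports sialylated ApoE, so cells that can vary their sialylation require paired neuraminidase and mock digests. This line lacks CMAS, which makes the activated sialic acid that sialyltransferases need. Its ApoE is unsialylated in both compartments under either treatment, leaving nothing for a digest to correct.
2. Record the total volume of every medium and lysate and the volume loaded, because the lanes represent different proportions of the well.
3. Put both treatments on one membrane with a dilution series, so that they share transfer conditions and you can select a linear exposure.
4. Subtract background and multiply each ApoE signal by total volume over loaded volume. This gives whole-well values, M for medium and C for cells.
5. Compare M / (M + C) between treatments across independent platings, since repeated lanes capture only blotting variation.
6. Check viability, because damaged cells leak protein. Describe the result as net release, since cells can also take up and degrade ApoE overnight.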